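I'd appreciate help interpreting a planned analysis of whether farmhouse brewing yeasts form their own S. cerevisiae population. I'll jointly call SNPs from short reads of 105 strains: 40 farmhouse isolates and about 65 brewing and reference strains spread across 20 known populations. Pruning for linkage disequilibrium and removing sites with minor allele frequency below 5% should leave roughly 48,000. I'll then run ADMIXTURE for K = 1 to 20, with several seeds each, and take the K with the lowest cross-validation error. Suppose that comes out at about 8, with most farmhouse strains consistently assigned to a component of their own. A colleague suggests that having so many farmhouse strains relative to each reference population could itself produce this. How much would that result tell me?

Your colleague's concern follows from how ADMIXTURE allocates components. It gains most likelihood by fitting large groups well, and you have 40 farmhouse strains against about three per reference population. Even modest shared drift, or a few near-clonal isolates, could earn those 40 a component. Cross-validation rewards the same thing, and repeated seeds only show that the fit is stable. Choosing about eight components for 20 known populations already tells you that real populations are being merged or represented as mixtures.

The routine frequency filter adds to this. Treating strains as diploid, 5% means at least 11 of 210 allele copies. A variant fixed in, and private to, three reference strains has only six copies and disappears, while one common among farmhouse strains survives. You therefore selectively remove evidence that distinguishes the references. Linkage pruning cannot restore it.

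A separate component also needn't mean separate ancestry. Brewing yeasts are often polyploid and admixed, and a well-sampled group descended from one hybrid can look like a pure population. These effects are easily large enough to produce your result.

You would learn that many farmhouse strains share allele frequencies, but have only weak evidence that they form their own population. Remove near-clones, repeatedly subsample farmhouse strains to three to five, and redo the filtering each time with a lower threshold. Better still, add public genomes to enlarge the closest ale groups. If farmhouse strains still separate as readily as established populations do, with support from pairwise distances and ploidy-aware admixture tests, the claim becomes convincing.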